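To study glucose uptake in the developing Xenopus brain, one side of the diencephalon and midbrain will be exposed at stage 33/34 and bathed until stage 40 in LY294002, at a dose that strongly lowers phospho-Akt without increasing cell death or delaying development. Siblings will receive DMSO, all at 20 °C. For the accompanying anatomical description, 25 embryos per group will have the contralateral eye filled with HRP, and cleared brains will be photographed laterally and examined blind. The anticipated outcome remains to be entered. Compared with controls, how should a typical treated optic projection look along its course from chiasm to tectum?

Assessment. Although the drug is intended to probe glucose uptake, the exposure coincides with construction of the optic tract. At stage 33/34 the leading retinal axons have crossed the chiasm and are entering the diencephalon. By stage 40 they normally have climbed dorsally, turned caudally in the mid-diencephalon and reached the tectum. Filling the contralateral eye labels precisely the axons that travel through treated tissue.

General toxicity could shorten the projection, but cell death and developmental rate are unchanged, and yolk reserves should cushion reduced glucose entry. Surgery and solvent are shared with the siblings. Crossing at the chiasm is already under way before treatment, so the start of the pathway should be preserved.

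A direct action on growth cones is more plausible, because PI3K contributes to extension and to responses to guidance cues. LY294002 also inhibits mTOR and CK2, so it cannot be treated as a purely metabolic or fully selective reagent. Extension has other supporting pathways, however, and these actions alone would suggest some slowing without specifying where axons would fail.

The consideration that does specify a place is that the bath also treats the neuroepithelium. The caudal turn depends on cues, notably Slit1 and Sema3A, whose forebrain expression needs continuing FGF receptor signaling. PI3K and Akt form a major branch downstream of those receptors. Strong inhibition for roughly a day could therefore deplete the cues while also weakening the axons' response to them. Axons would still ascend the ventral tract, but would lack the instruction that carries them through the bend, making accumulation there more likely than uniform shortening or widespread wandering.

The anticipated outcome should be entered as a projection that leaves the chiasm and climbs the ventral diencephalon normally, then stalls around the mid-diencephalic turn, with most axons failing to continue caudally and few reaching the tectum, whereas controls turn and innervate it. Confidence is moderate, being greater for the location of the defect than for its severity in each embryo.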